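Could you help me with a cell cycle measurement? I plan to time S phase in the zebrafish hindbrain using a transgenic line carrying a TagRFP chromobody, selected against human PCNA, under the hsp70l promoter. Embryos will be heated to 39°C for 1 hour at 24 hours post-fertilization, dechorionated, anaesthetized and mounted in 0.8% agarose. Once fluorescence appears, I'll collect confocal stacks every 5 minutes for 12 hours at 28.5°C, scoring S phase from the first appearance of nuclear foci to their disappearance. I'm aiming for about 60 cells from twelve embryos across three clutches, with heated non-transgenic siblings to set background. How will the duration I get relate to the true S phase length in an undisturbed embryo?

The signal begins as a pulse of chromobody made after heat shock. An hour at 39°C can briefly delay cycling, but translation and TagRFP maturation allow a few hours of recovery before scoring starts. Any residual slowing should mainly affect the earliest cells, while soft agarose and light anaesthesia should add little.

The chromobody then either binds PCNA or remains free. PCNA is highly conserved, so recognition of the zebrafish protein is likely, and transient binding need not impede replication. Only chromobody on PCNA loaded at replication sites forms foci, however. The remainder gives a diffuse background that non-transgenic siblings cannot reveal. Large late S foci should stand out against it, but fine early foci may initially be missed. The clock therefore tends to start late and stop about on time. As a rough illustration, missing 20 minutes of a four-hour S phase costs 8%, compared with about 2% for one frame. A large error is likely only in very bright nuclei with excess probe, or in those dimmed by degradation, division and bleaching.

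Finally, a visible S phase becomes a number only if both ends are recorded. Nuclei can migrate out of the stack, and long S phases are more likely to overrun the movie. This loss is modest for durations clustered around a few hours, but substantial for any slow population approaching the 12-hour window.

The measured duration should therefore be a reasonable approximation of undisturbed S phase, most likely somewhat short. It is best taken from moderately bright nuclei that show the full progression from fine to coarse foci and enter S phase in the first half of the movie, with unfinished tracks retained as censored observations. A brief EdU pulse in heated transgenic siblings would size the missed portion by revealing replicating nuclei without scorable foci.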